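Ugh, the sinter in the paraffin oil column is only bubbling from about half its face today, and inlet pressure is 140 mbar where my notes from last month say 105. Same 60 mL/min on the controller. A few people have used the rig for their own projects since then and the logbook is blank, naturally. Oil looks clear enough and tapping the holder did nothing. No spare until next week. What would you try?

My bet is that someone left it standing with the gas off and oil soaked into the sinter. Only the easiest pores reopen, giving patchy bubbling at higher pressure. Next likeliest is residue from someone's experiment. I'd go in this order.

1. Check the inlet line and the space under the sinter, and drain any liquid. Sample the bottom of the column too, since water or solids can hide under clear oil.
2. Raise the flow gradually to three to five times normal for 15 minutes, staying within the rig's pressure rating. Warming the oil to about 40 °C helps it clear. If you get the whole face and about 105 mbar back at your usual flow, temperature and fill height, it was flooding.
3. If little changes, remove the sinter, soak it in heptane in a fume hood, and flush opposite to the gas flow. Follow with isopropanol, warm water for salts, and isopropanol again, then dry fully. Sonicate if it is metal or ceramic.
4. Refit it, checking that the gasket isn't covering the face, and start the gas before adding fresh oil.

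If the same half stays dead, use it only for rough work until the spare comes, as bubble sizes won't be comparable with last month's. A tag on the valve saying to drain before stopping the gas may get more attention than the logbook.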